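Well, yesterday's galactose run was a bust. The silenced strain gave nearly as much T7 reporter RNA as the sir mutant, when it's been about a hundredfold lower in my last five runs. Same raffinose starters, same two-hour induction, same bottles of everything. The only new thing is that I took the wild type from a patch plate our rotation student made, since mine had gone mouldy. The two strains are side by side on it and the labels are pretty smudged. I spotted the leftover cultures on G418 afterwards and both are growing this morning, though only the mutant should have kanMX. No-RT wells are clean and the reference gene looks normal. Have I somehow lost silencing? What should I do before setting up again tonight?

You almost certainly haven't lost silencing. Your "wild type" was probably the sir mutant, or a mixture dominated by it, which explains both the RNA and the G418 growth. Don't use that patch plate again.

- Go back to your frozen stocks. Streak both strains on YPD today, and patch them on YPD with 200 µg/ml G418. Only the mutant should grow, which also checks the plates.
- Streak the suspect culture for single colonies on G418 too, since a heavy spot can show misleading growth, and the drug works poorly in media containing ammonium sulfate.
- For an answer today, run colony PCR on the leftover cultures for the kanMX junction and the intact SIR gene. The junction alone means a swap, and both products mean a mixture.

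For tonight, you can inoculate raffinose starters generously from the frozen stocks, but they may lag, so induce only at your usual density. Otherwise, wait two days for single colonies, which is what I'd do for data you plan to publish. Keep the rest of the protocol the same.

If the suspect culture proves to be pure wild type, or fresh wild type also expresses the reporter, test another frozen isolate and measure a native silent transcript, such as HMRa1 in a MATα strain. Do tell the student, in case they're using that plate too.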